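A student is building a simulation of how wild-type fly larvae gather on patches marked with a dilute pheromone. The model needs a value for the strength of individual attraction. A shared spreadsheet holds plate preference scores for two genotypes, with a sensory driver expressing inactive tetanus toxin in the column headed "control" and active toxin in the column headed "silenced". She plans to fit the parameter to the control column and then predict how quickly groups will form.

**1. Her "control" larvae express inactive toxin. Why does that matter?**

That protein can itself reduce attraction, producing scores between those of non-expressing and silenced larvae.

**2. How could this affect her prediction?**

The fitted attraction may be too low, making simulated larvae gather too slowly.

**3. What should she fit instead?**

She should test matched larvae expressing neither toxin alongside both genotypes, at the same dose, and fit their mean. No general correction factor can replace that measurement. Meanwhile, she should label her parameter a possible underestimate.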